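A hasty reader would blame leaky labelling when a tag aimed at one class of mouse neurons appears in cells lacking that class's marker. Yet some prenatal treatments suppress the marker, while the enzyme that activates the tag remains, possibly because it decays slowly.

Likewise, after prolonged cell killing and recovery in fly larvae, a stress reporter suggests that only survivors responded, probably because dying cells lose it. Both treatments remove the evidence used to classify their targets.

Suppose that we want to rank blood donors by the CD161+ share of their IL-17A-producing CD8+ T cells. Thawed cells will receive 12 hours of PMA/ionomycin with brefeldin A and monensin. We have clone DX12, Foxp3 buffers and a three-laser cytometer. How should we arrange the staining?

Here too, identity is read after a strong treatment, so responding cells may no longer display it. CD161 corresponds to the neuronal marker and the fly reporter. Stimulation sharply lowers it on the surface, making the shares too small and possibly reordering the donors.

Unlike a depleted reporter, however, CD161 apparently moves inside the cell, where DX12 can recover at least some signal. Apply viability dye, surface-stain CD3 and CD8, then fix, permeabilize and block Fc receptors. Add DX12 with anti-IL-17A in permeabilization buffer for 30 minutes at 4°C, and wash twice. Process unstimulated cells from each donor identically, and base the ranking on combined surface and intracellular CD161.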